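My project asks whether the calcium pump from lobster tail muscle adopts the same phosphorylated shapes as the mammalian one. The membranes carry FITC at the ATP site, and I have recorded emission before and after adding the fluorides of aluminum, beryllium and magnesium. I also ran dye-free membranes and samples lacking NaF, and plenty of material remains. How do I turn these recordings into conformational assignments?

Most people would rank all three intensity changes, but aluminum fluoride can quench FITC heavily whatever the protein's shape. Dye-free and NaF-free samples cannot catch that, since each omits a necessary ingredient. Set that recording aside and investigate the state structurally.

Instead, make genuine E2P in calcium-free buffer with 5 mM phosphate and 5 mM MgCl₂. Compare the direction and percent size of its response with those of beryllium and magnesium fluoride. Because the evidence comes from gastric enzyme, check whether your mixtures also dim free dye or denatured labeled lobster membranes.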